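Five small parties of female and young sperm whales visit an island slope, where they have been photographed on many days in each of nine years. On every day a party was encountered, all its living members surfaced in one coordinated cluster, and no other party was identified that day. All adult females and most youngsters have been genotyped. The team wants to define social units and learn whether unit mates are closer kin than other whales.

Most people would begin by linking whales identified within two hours of each other in at least two years. Whether that works follows from how sightings arise.

Sperm whales spend much of their time diving, so companions are often photographed at different moments. The two-hour window allows for this. Strangers also meet briefly, so requiring a second year screens out passing company.

A link, once earned, is never lost. Over a long record, gradually merging units, or matrilines that often travel apart, can therefore collect enough links to look like one cohesive unit. Revealing that requires a measure that starts afresh each year. If two whales are identified on a and b days and share a cluster on x, dividing x by their mean number of days gives the half-weight index, 2x/(a+b). One would then look for subdivisions in each yearly network and keep originally distinct units separate.

All of this requires subsets that are sometimes together and sometimes apart. Here, each party surfaced complete on every encounter day, with no other party identified. For whales alive at the same time, the daily index is thus one within parties and zero between them, in every year. Pooling has nothing to conceal, and the usual analysis is right.

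1. Apply the two-hour, two-year rule without consulting genotypes, and accept the resulting units.
2. Build a matrix containing one for pairs in the same unit and zero otherwise, and a matching matrix of genetic relatedness.
3. Correlate the two matrices, counting each pair once.
4. Shuffle whale identities in one matrix thousands of times, moving rows and columns together, because pairs sharing a whale are not independent. Find how often the shuffled correlation equals or exceeds the observed one.
5. Report that proportion, along with mean relatedness within and between units.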